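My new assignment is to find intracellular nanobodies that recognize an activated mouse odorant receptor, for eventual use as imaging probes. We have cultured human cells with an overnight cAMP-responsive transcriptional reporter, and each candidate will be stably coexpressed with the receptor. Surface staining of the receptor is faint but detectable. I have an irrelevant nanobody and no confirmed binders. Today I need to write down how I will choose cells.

Ordinarily I would select for lost signal, expecting competition with G protein, but that assumes the amount of surface receptor stays fixed. My faint staining suggests room for a stabilizer to improve delivery. Below saturation, output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor. A good binder could push my readout either way.

Having no benchmarks, I will titrate odorant on control cells, then collect bright and dim tails separately at maximal stimulation. I will counter-sort the bright pool without odorant, keeping baseline cells. Then I will reintroduce individual clones and calculate background-subtracted ratios to the irrelevant nanobody at zero and maximal odorant. Enhancers must reproducibly reach about twofold with unchanged basal output.

Both pools need an unrelated-receptor test and an agonist-affinity shift. Confirmed binders can then set future gates.

The evidence for enhancement is thin and comes from yeast, so it may not transfer. I will check by staining surface receptor with and without nanobody and looking for gains that track signaling.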